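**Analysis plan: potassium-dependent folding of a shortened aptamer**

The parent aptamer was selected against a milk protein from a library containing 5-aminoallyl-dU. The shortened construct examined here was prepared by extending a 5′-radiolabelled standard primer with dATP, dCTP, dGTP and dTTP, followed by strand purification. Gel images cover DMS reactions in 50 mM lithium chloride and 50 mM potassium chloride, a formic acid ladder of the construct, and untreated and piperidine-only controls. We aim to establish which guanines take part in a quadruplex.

The bands in these images arise when piperidine breaks DNA at chemically damaged residues. Formic acid removes purines, while DMS methylates accessible guanine N7 positions. Guanines in a quartet use N7 for hydrogen bonding and therefore react less. Only fragments retaining the label are detected.

In strands containing aminoallyl-dU, that residue can also yield bands in both reactions, and omitting it causes cumulative numbering errors. The evidence is limited and concerns the modified residue itself. Our construct was made with dTTP and a standard primer, so it contains none, whatever the parent library held. We will use the ordinary assignments of A+G for the ladder and G for DMS.

1. We will inspect the controls for degradation and confirm that most DNA in the DMS lanes remains full length. Overdigested reactions will be repeated.
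2. We will tabulate every purine with its expected fragment length, which is n−1 for cleavage at position n.
3. Numbering will be anchored on a characteristic group of bands, because precipitation may have removed the smallest products.
4. Bands common to the ladder and the lithium DMS lane will be assigned to G, and those strong in the ladder alone to A. We will check that the resolved band count equals the purine count, with gaps at every C and T.
5. Guanine intensities will be background-subtracted and divided by total lane signal. Bands that cannot be separated will be reported as a group.
6. Protection will be calculated as 1 − (normalised potassium intensity/normalised lithium intensity), with lithium serving as the reference that disfavours folding.

We will plot protection against position. Runs of protected guanines will be interpreted as likely quartet contributors, and guanines that stay reactive as likely loop or flanking residues. Conclusions will apply to this unmodified construct, since the parent may fold differently.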